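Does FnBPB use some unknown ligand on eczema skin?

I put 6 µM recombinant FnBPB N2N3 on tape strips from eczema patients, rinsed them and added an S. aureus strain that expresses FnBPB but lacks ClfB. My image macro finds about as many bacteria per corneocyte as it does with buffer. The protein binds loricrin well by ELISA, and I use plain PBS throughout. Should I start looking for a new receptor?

Not yet. Open the images and see whether the treated cells carry more clusters, which your total would conceal. FnBPB can self-associate, so your protein might be occupying its ligands and linking to FnBPB on the bacteria. Clumps can form in PBS with no zinc supplement.

The most useful change is to compete with ClfB N2N3, which shares loricrin as a ligand. Cut strips from at least three patients into pieces for buffer, ClfB, FnBPB and the nonbinding ClfA domain. Apply the proteins at 6 µM for 40 minutes at room temperature, rinse, and allow bacteria an hour at 37 °C. Include an FnBPB-negative strain. Blind yourself, score ten or more cells per piece, and record both the percentage of that patient's buffer count and the proportion of clustered bacteria.

If only ClfB lowers adherence, shared ligands are involved, though not necessarily loricrin alone. Treat this as a pilot, because the evidence is slim and eczema corneocytes expose extra corneodesmosin. To check the proposed linking, see whether immobilised FnBPB domain retains your strain but not the negative control.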